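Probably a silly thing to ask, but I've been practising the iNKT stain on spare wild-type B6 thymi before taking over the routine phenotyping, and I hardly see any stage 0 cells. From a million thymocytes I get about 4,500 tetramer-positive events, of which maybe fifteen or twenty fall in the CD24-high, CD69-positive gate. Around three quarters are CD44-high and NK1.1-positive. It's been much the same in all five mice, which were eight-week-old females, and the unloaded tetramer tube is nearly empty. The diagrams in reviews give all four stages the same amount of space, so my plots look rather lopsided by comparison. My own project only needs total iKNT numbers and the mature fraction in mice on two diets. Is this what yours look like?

Yes, that's what a normal adult B6 thymus should look like. Your iNKT cells are about 0.45% of thymocytes, and by eight weeks most are CD44-high and NK1.1-positive. Stage 0 is a brief step just after selection, usually around 1% of iNKT cells or less. The cells then proliferate, and many mature ones stay in the thymus for months, hence the lopsided plots. Review diagrams show the order of the stages without trying to show their abundance.

Fifteen or twenty events are too few to quantify precisely, but your project doesn't depend on them. You'd only need tetramer enrichment if stage 0 became a question in itself. With five consistent mice and a clean unloaded control, you're ready to start, and 4,500 events are plenty for both your readouts.

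For the diet comparison, I'd do the following:

1. Count each whole thymus and multiply by the iNKT fraction of live singlets. Diet can change thymus size, so report both frequency and absolute number.
2. Keep the same gates throughout, using tetramer against TCR beta for total iNKT cells, then CD24-low, CD44-high and NK1.1-positive for the mature fraction. An NK1.1 fluorescence-minus-one control helps place that boundary.
3. Match age and sex, since the mature fraction rises with age, and use several cages per diet.
4. Run both diets on each harvest day, with the same tetramer lot and staining conditions, and keep including the unloaded control.

Save your practice files, as they'll give you a gating template and a rough estimate of mouse-to-mouse variation for choosing group sizes.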